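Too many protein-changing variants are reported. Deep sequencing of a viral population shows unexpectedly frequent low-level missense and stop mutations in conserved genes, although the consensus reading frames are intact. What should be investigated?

Suspect technical error first. Random errors change the protein roughly three quarters of the time, whereas real variation in conserved genes is mostly synonymous. Plot variants by codon position and frequency: the point where third-position enrichment disappears and stops become common approximates your noise floor.

Then investigate these, in order:

- RT and PCR errors matter most with low input. Quantify templates, aim for at least 1,000 copies for calls near 3%, and use a proofreading polymerase with fewer cycles.
- Sequencing or alignment errors show strand bias or cluster at read ends and homopolymers. Trim adapters and primers, require base quality of 30, and remap to the sample's consensus. Check the annotation's frame too.
- Damage produces a dominant substitution, typically G-to-T from oxidation (which blood in the sample may promote) or C-to-T from deamination. Compare all twelve substitution types across samples and batches, and re-extract a better-preserved aliquot.
- Host editing produces multiple changes on the same reads, typically G-to-A or C-to-T for APOBEC and A-to-G for ADAR. Analyze those reads separately.

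The most useful experiment is to make two libraries from independent reverse transcriptions, alongside a clonal control at matched input. Keep variants found in both and above the control's background, but check their substitution types, since damaged RNA can affect both libraries while the control stays clean. Without spare material, raise the threshold to 2 to 3% and check that your conclusions hold. Stops that survive may be real, since defective genomes can persist through complementation.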